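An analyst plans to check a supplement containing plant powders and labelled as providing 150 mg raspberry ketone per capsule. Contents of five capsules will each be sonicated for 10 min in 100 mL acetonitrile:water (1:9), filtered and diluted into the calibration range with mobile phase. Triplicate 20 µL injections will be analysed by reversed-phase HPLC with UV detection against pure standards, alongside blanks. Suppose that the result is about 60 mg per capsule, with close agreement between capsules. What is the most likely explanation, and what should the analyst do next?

A result of 60 mg means that 90 mg per capsule is either absent or unrecovered. Close agreement between capsules cannot distinguish these, because a systematic loss would also be reproducible.

The first possibility is that the mostly aqueous solvent cannot dissolve the dose. Full recovery requires 1.5 mg/mL, against the 0.6 mg/mL found. Raspberry ketone is a small, moderately polar phenol with a low melting point, and its water solubility is roughly a few milligrams per millilitre. The acetonitrile and the warming during sonication both help. A ceiling at 0.6 mg/mL is therefore unlikely, and ten minutes should dissolve most of a fine powder, although coarse or coated particles could lag.

The second is retention by the plant powders or the filter. A capsule holds only a few hundred milligrams of other material, which would need to bind a substantial fraction of its own weight to remove 90 mg. That is plausible for activated charcoal, but not for ordinary botanical powder and a neutral compound of modest hydrophobicity. A filter, particularly nylon, can adsorb some phenol, but its small capacity should be quickly satisfied at this concentration. Such losses might amount to several percent, far short of 60%.

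The most likely explanation is that the product really contains about 60 mg per capsule, roughly 40% of its claim, with consistent filling of an under-strength blend. Before reporting this, the analyst should check the dilution arithmetic and whether the label specifies the pure compound or an extract. One confirmatory run should then include re-extraction of the residue with methanol, a comparison of centrifuged and filtered portions, and capsule powder spiked with about 90 mg of standard before extraction. Near-complete spike recovery and little additional analyte in the residue would establish the shortfall, which can then be reported and checked in another lot.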